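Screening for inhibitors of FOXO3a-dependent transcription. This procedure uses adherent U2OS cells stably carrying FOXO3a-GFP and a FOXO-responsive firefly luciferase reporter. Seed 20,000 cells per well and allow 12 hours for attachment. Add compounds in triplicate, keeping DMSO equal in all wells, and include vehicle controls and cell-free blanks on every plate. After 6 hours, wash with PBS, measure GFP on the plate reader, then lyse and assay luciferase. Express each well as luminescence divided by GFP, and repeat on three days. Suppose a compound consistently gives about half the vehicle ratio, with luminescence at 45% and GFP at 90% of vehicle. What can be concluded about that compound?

Luciferase turns over within a few hours, so its activity follows recent reporter expression. Whole-well GFP reflects the amount of FOXO3a-GFP in attached cells, whether nuclear or cytoplasmic, and serves as an approximate measure of cell number. Dividing by it corrects for uneven seeding and cell loss.

GFP could overstate survival if dying cells stayed attached and fluorescent. To explain this result, however, about half the cells would have to die within 6 hours while nearly all kept their GFP through the wash. Dying cells generally detach or become leaky, so this is unlikely. The correction is also small: luminescence alone falls by 55%, and normalising changes that to 50% (0.45/0.90 = 0.50). Modest error in the GFP reading would leave the verdict unchanged.

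The compound reproducibly halves FOXO reporter activity per cell, with little cell loss. Score it as a hit and a candidate inhibitor of FOXO3a-dependent transcription, and advance it to the usual confirmation of specificity with a dose series, a constitutive luciferase reporter and endogenous target genes.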